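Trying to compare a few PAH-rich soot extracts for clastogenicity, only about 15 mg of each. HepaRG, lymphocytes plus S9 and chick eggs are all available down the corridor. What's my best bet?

Your best bet is a micronucleus assay in differentiated HepaRG. The cells have inducible CYP1A1 and 1B1 to activate PAHs, and small wells leave plenty of extract for repeats.

- Dissolve each extract at about 20 mg/mL in DMSO, protect it from light and range-find from 0.1 to 100 µg/mL at 0.5% solvent.
- Treat duplicate wells for 24 to 48 hours, then replate with EGF for about 72 hours, since the cells must divide to form micronuclei.
- Score 2,000 cells per concentration up to about 55% cytotoxicity, with benzo[a]pyrene at around 10 to 25 µM to confirm activation.
- Run the extracts side by side with an extraction blank and compare benchmark concentrations. PAH mixtures can inhibit their own activation, so top-dose responses can mislead.

If benzo[a]pyrene responds poorly, fall back on lymphocytes with 1 to 2% induced S9 for three hours, accepting that short exposures can miss weak extracts. I'd skip eggs, which could consume your whole sample in one experiment. To attribute a positive specifically to chromosome breakage, add centromere staining.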